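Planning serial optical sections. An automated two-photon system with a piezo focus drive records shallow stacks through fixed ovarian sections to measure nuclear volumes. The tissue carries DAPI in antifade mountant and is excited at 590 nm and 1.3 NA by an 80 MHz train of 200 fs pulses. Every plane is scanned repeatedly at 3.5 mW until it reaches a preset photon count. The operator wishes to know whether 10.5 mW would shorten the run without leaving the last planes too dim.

Total bleaching should change fairly little. Although a cubic law predicts 27-fold faster fading, DAPI's bleaching exponent under such conditions appears to exceed 1 without exceeding 2, close to its signal exponent of about 1.7. Tripled power thus fades each scan 3–9 times faster, while the preset count arrives up to 6.5 times sooner. Allow 1.4 times the dose, or about 1.8 if saturation holds the signal gain to fivefold. Because the evidence is limited, compare fading rate divided by signal in fresh regions at three powers before committing.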